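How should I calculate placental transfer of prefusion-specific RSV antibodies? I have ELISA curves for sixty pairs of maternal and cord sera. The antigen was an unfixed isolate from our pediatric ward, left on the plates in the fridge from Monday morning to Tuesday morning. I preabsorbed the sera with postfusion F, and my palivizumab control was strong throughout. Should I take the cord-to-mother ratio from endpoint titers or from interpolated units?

Your unfixed clinical isolate spent a day in the fridge, and that needs checking before you calculate either ratio. Many isolates keep worse at 4 °C than at 20 °C, and sensitive ones can lose over half their prefusion signal in that time. Palivizumab binds both conformations, so it would stay strong. Your titers may be low, and the error need not cancel in a ratio, particularly near background.

Coat fresh virus at both temperatures, testing at baseline, 12 hours and 24 hours. Probe triplicate wells with AM22 (P) and matching wells with palivizumab (T). Subtract background, calculate P/(P + T), and divide by the baseline value. This check matters because the conformational evidence is narrow and concerns virus in suspension.

If the refrigerated wells stay near baseline, keep your data. Otherwise, rerun the sera on plates coated in PBS for one to two hours at 20 °C and used immediately, with both control antibodies. Then divide cord by maternal units, interpolated from a reference serum, with each pair measured on one plate.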